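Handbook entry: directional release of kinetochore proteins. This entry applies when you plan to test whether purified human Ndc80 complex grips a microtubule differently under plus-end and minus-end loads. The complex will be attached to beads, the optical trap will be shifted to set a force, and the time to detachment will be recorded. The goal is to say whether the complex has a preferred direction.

Run slow ramps alongside trap jumps on one preparation. The two disagree about asymmetry in a non-cross-linked mouse dynein stalk fusion, so check whether Ndc80 shares that problem.

1. Sweep the stage both ways under a stationary trap, nominally at 5.6 pN/s, to load bonds gradually.
2. Convert ruptures to unbinding rates, because forces and lifetimes aren't directly comparable.
3. Compare each direction at forces both assays sample well, since poor overlap settles nothing.
4. Keep jumps where the rates agree. If they disagree, report both and label the asymmetry protocol dependent.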